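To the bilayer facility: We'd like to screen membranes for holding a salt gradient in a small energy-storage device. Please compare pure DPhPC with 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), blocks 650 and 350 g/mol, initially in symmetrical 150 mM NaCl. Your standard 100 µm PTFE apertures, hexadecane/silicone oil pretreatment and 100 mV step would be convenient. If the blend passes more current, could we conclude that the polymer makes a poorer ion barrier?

Thank you for the request. It puts a modified material through a procedure established for the unmodified one. A poor score can then reflect a mismatch with the procedure, even though both samples are handled identically. Binding assays show this too: a carboxylated yeast polysaccharide looks unduly poor at binding a lectin in standard buffer, and extra calcium partly restores its signal without changing the native form's.

In your screen, the inherited condition is the oil, which stays behind as the rim supporting the membrane. We would expect it to count against the blend, so you could discard a usable barrier.

You therefore couldn't draw that conclusion. This hybrid is reported to leak with hexadecane/silicone oil but seal with hexadecane alone, whereas pure DPhPC seals with both. The evidence is qualitative, and disturbed polymer packing is only one possible explanation.

We suggest 4% v/v hexadecane in pentane for both compositions, on silicone-free chambers and films. We would subtract the zero-voltage current, divide by voltage, and aim below 0.1 nS, checking capacitance for oil plugs. If you want the standard mixture included, we'll test several independent membranes in all four combinations. Excess conductance only in the blend with silicone would indicate an oil incompatibility.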